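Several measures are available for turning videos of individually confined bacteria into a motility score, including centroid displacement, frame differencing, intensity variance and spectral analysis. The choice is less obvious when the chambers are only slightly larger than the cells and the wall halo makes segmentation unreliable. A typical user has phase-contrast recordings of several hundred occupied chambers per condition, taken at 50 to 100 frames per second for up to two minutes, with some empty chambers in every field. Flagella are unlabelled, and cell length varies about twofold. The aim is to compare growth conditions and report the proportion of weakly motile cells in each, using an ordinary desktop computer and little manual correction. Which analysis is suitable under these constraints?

I'd use frame differencing within a fixed mask for each chamber, scored over time. Tightly confined cells can alternate between vigorous motion and long slow spells, so one score per cell can overstate the weakly motile proportion. Differencing needs no cell segmentation, largely cancels the static halo, and runs easily on a desktop. Centroids are unreliable here, while plain intensity variance works but separates slow Brownian wobble from rapid motion less well.

Correct stage drift, locate the chambers from their regular layout, and normalise each frame's brightness. Calculate the mean squared difference at a fixed lag, starting around 20 ms, and subtract the value from nearby empty chambers. Divide by the cell's squared contrast against an empty-chamber template to reduce the effect of length. Take the median in sliding windows of about 5 seconds, keep exposure and recording duration constant, and exclude multiply occupied chambers.

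Empty chambers only measure imaging noise, so record killed or nonmotile cells to establish the Brownian baseline. Use these and a vigorous sample to fix a slow/fast threshold across all conditions. Count cells as weakly motile only if they stay slow, provisionally in over 90% of windows, and note how many resemble the nonmotile controls. Report switching cells and time spent slow separately. If the weakly motile proportion is still falling as you extend the analysis to two minutes, treat it as an upper bound.

Check about 50 clips by eye, and compare within length bins, since growth conditions change cell size. Report proportions per independent culture and check that shifting the thresholds preserves the conclusion.

Spectral analysis is better if cells show clear rotation peaks, or if differencing scores still depend on length. It only resolves frequencies below half the frame rate, so expect body rotation at best, rather than flagellar rotation.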